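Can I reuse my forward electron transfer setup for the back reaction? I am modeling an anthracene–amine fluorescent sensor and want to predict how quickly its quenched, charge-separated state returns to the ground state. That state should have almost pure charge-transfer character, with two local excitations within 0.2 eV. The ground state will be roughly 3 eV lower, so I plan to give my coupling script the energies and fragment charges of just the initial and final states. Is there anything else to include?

Include the neighboring states, and see whether the answer moves. Your script sounds like two-state fragment charge difference (FCD), which uses

V = |ΔE q₁₂|/√[(q₁₁ − q₂₂)² + 4q₁₂²],

where q is the donor-minus-acceptor charge matrix. The gap multiplies the off-diagonal element, so your 3 eV magnifies any error in that small number.

Among closely spaced excitations, this formula can give back-transfer couplings tens of times to a hundred times those from multistate FCD. Your predicted lifetime could therefore move by three or four orders of magnitude. Forward couplings can be far less sensitive, and purity is no guide, since one nearly pure charge-transfer state can shift enormously while another stays put. Reports from different labs don't all line up, so run the comparison on your sensor. You need it whether the discrepancy comes from mixing that the pairwise formula misses or from something in the multistate treatment.

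Start with a single calculation that reaches several states above the cluster, and save your two-state result. Then assemble q over the ground state and all low-lying local and charge-transfer states, including the elements between excited states. Be sure the ground state is in there, or you will get no coupling for the back reaction.

Diagonalize q. Eigenvalues around zero identify neutral states, and those around ±2 identify charge-transfer states. Rotate the Hamiltonian into this basis, then diagonalize each block separately, carrying the rotations through to the elements between blocks. The element joining your charge-transfer state to the lowest neutral state is the one you want. Finally, do it again with a few higher states added.

If all three numbers are close, reuse your setup. If they split, I would lead with the multistate lifetime, as a practical choice that could still be off, and show the two-state and enlarged-set lifetimes next to it.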